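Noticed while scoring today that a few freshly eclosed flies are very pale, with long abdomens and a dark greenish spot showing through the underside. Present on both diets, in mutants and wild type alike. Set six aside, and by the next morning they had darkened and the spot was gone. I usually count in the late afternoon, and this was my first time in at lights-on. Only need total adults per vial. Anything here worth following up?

No, these are normal newly eclosed flies. The greenish spot is meconium, waste left in the gut from pupal development, which they pass within hours. They look pale and long because the cuticle has not yet hardened and darkened. Eclosion peaks around lights-on, so by your usual afternoon count most already look like ordinary adults, just as the six did by the next morning.

You can count them with the rest and go back to afternoon scoring, making sure those six are included once in their vials' totals. If you ever need virgins, pale females with that spot are the ones to collect.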